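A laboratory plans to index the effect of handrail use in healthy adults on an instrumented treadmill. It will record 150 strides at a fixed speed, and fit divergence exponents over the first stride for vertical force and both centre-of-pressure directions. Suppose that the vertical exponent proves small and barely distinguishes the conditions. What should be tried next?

Model answer. Three different signals have been allotted the same duration. Whenever processes run at different rates, equal time leaves them at unequal stages. Lung cells made from stem cells, for example, outgrow those taken from tissue, so culturing both equally long lets the former drift and understates their resemblance.

Here the early finisher is vertical force. Averaging its rise with its plateau lowers the slope and might conceal a handrail effect, so refit before abandoning it.

Its log divergence typically climbs for only 0.5–0.75 stride, against 1.5–2 for mediolateral centre of pressure and longer for anteroposterior. These times cannot be deduced from waveform period. Extend every curve until it flattens, in both conditions. Measure its height from the starting value, and fit from 10% to 90% of that height, provided that a slow tail does not supply most of it. Overlay the lines to confirm that they span the rapid rise, and then compare conditions again. Better discrimination is possible, but not guaranteed.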